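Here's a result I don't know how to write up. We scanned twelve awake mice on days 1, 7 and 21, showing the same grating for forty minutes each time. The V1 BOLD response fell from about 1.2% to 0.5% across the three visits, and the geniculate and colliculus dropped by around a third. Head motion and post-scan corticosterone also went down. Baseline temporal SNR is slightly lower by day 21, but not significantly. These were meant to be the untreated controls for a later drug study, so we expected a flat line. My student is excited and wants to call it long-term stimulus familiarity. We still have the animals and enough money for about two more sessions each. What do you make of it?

My bet is that the mice got used to the scanner and became less aroused, even drowsy. Falling motion, corticosterone and subcortical responses all fit that. Familiarity could contribute, but it's confounded with acclimation.

Use one session to interleave the old grating with a new orientation, matched otherwise, while filming the pupil. Familiarity predicts a stronger V1 response to the new one. Acclimation predicts that both will be weak and track pupil size.

In the second, repeat with another new orientation and mild air puffs before half the runs. Recovery to both gratings supports arousal. If nothing recovers, check the eyes and finish with a 5% CO2 challenge to test vascular reactivity.

For now, write "response attenuation across sessions". For the drug study, acclimate until responses plateau and keep time-matched vehicle controls. If they doze, approved water restriction and a sip with each grating may keep them attentive. Pilot this while logging licks and motion, since drinking adds reward signals and may disturb mouse images.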